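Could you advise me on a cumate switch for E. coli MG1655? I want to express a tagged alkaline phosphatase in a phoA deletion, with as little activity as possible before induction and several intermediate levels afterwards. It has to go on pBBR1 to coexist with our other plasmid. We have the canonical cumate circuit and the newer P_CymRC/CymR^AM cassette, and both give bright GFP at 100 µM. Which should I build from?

Most people would take the newer cassette unchanged, expecting an evolved repressor to be tighter. On pBBR1, however, it leaks more than the canonical circuit and offers a narrower titration range. Its substitutions, S110G and especially A171V, weaken the off state despite lying outside the DNA-binding domain.

Use that cassette, but change residue 110 back to serine and residue 171 back to alanine. Leave P_CymRC and the remaining optimized codons alone. The result, called CymR^GV, should leak less than either circuit you own.

Confirm this with GFP versions of all three on your backbone, since repressor abundance and copy number may affect the order. Use solvent alone and 3, 6, 12, 25, 50, 100 and 200 µM cumate, going higher if there is no plateau. Divide blank-subtracted fluorescence by blank-subtracted OD600, and score baseline, maximum and graded range separately.

Then blot for uninduced phosphatase and assay its activity against the enzyme-free deletion strain. Product can accumulate without a visible band. If that background is too high, try a single chromosomal copy and repeat the assay.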